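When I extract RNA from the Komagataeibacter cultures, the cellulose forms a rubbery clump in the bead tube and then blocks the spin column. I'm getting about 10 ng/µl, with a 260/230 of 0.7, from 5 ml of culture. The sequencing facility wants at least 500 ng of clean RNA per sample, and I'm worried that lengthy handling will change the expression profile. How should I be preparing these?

Stabilize the RNA first, then remove the cellulose before it reaches the column. The clump probably shields cells from the beads, while the blockage retains guanidine, which would explain both numbers.

Lift out the pellicle or strain out the clumps, blot for a few seconds, and drop them into liquid nitrogen. Once they are frozen, handling time won't change expression. Grind to a fine powder in a chilled mortar and add it, still frozen, to TRIzol at 1 ml per 50 to 100 mg. Bead beat with 0.1 mm beads for two 30 second bursts, cooling between them.

Spin at 12,000 g for 10 minutes at 4°C and transfer the supernatant, leaving the cellulose behind. Add 0.2 ml chloroform per ml, separate the phases, and mix the aqueous layer with an equal volume of 70% ethanol. Load the column, treat with DNase, add an extra wash, spin dry, and elute in 30 µl.

You need about 17 ng/µl in that volume, so aim for 30 or more to allow for QC. Use a Qubit and check integrity, since absorbance ratios are unreliable at 10 ng/µl.

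Try one spare culture first, and pool several extractions onto one column if yield stays low. Growing with cellulase also prevents clumps, but changes the physiology, so use it only if pellicle growth is irrelevant to your question.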